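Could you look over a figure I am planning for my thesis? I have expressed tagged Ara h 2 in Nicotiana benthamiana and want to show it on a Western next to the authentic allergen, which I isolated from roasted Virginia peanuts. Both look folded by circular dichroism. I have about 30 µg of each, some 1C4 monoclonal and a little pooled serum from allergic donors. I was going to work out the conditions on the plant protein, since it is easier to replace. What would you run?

Work out the conditions on the peanut protein, and above all include DTT. Your plant product should react with 1C4 whether reduced or not, so optimizing on it could lead you to a buffer in which the authentic allergen is invisible. Keeping the disulfide-bonded fold intact is no reason to take that risk.

1. Divide each protein between two tubes of SDS sample buffer, one with a final 75 mM DTT and one with none. Hold them at 95 °C for ten minutes.
2. Run three identical gels at 2 µg per lane, leaving a gap between treatments because DTT diffuses.
3. Put the first in Coomassie and transfer the others.
4. Incubate one membrane with 1C4 at 1:1,000, followed by anti-mouse secondary. Give the other your serum at 1:10, followed by anti-IgE.

Build the figure around the reduced lanes, where the natural isoforms should sit at about 16–18 kDa with your tagged version just above. If stain and IgE reveal unreduced peanut protein that 1C4 misses, suspect the antibody's recognition before blaming your purification. Experience with this effect is limited and qualitative, so your paired lanes are the check for your own material.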